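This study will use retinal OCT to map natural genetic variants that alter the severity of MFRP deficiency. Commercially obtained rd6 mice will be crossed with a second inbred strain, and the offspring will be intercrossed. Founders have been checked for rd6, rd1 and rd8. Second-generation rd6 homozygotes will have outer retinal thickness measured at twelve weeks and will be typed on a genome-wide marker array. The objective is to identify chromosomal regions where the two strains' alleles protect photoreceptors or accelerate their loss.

**Founder eligibility.** Before any mating, all founders will also be tested for *Pde6b* rd10. This exon 13 allele can occur in commercial rd6 stock and escapes the exon 7 assay for rd1. Its homozygotes lose the outer nuclear layer by about six weeks. Mapping without this check could produce a strong peak that reflects a known disease mutation, which might be mistaken for a natural strain difference. The evidence is limited to one colony, so we will establish our own animals' status directly.

**Genotype calls.** Exon 13 will be amplified separately and Sanger sequenced at c.1678C>T (p.R560C). Coding-strand traces will be scored as wild-type for C only, heterozygous for superimposed C and T, and homozygous for T only.

**Breeding rule.** The rd6 parents must be homozygous for rd6, and both strains must be free of rd1, rd8 and rd10. Carriers will be replaced or bred to noncarriers to recover eligible animals. DNA will be archived, and additional imports will undergo identical testing.

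**Early imaging.** Initial litters in each generation will receive OCT at four and six weeks. Normal first-generation scans will not count as clearance, because a recessive allele may surface only in the intercross. Detachment or extreme thinning in a subset will prompt a genetic investigation.

**Unexplained cases.** Affected and unaffected relatives will undergo whole-genome sequencing at around 30-fold depth. Where an affected-by-unaffected mating gives mixed offspring, we will apply a recessive filter (homozygous in affected, heterozygous in unaffected) and a dominant filter (heterozygous in affected, absent in unaffected). Coding variants will take priority and be confirmed in additional mice. Severe cases will not be discarded on appearance, since they may carry a true modifier.

**Primary analysis.** Thickness, averaged across both eyes, will be regressed on marker genotype with sex as a covariate, using permutation to set genome-wide significance. Any rd10-positive animals discovered later will be reported separately.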